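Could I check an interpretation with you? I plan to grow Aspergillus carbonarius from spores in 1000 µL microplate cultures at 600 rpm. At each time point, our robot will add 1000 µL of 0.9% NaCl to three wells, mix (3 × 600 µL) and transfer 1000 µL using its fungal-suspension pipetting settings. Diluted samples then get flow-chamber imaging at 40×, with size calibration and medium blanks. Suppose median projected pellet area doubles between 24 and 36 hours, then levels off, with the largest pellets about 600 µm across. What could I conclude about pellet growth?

Let's imagine the plateau proves false even though the calibration and blanks were fine. Neither control sees what happens between well and camera, so we look there.

We could be breaking pellets during mixing. To produce this curve, breakage would have to trim enough of them to hold the median down after 36 hours. But pellets are cohesive tangles that have already withstood continuous shaking, and we add only a few strokes with settings intended for fungi. We might lose some loose outer hyphae, but wholesale fragmentation is unlikely, and it would show as torn pellets and a surge of small debris in the images.

We could also be leaving large pellets behind, through settling or a narrow opening. Mixing just before transfer limits settling, and an opening of roughly a millimetre would pass 600 µm pellets. Losing a few of the largest would barely move a median anyway. For an artificial plateau, much of the population would have to reach the size limit, and we would expect a distribution cut off sharply at the top, or pellets left in the wells. Nothing described suggests that.

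So we can reasonably conclude that the typical pellet enlarged between 24 and 36 hours, then stopped getting appreciably bigger. Doubling the area means about 1.4 times the diameter and, for roughly spherical pellets, about 2.8 times the enclosed volume. We should report this as pellet size, since pellets can still become denser or more numerous. Saying that biomass growth had stopped would need dry weights.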